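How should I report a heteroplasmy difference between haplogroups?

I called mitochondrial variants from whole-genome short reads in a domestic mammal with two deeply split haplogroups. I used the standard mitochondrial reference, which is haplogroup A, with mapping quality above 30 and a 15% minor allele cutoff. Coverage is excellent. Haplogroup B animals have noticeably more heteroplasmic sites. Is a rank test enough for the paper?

Remap before you test. An excess in B is just what an A reference can produce artificially, and your coverage and cutoffs do not prevent it. A rank test cannot tell that excess from biology.

Confirm the haplogroups on a coding-region tree, keeping the high scorers in. Find a complete, good-quality mitogenome near the base of each haplogroup, and align all animals to each in turn without changing settings. Count mixed and missing coding sites, and use a paired rank test to compare references within each group. If A deteriorates on B's reference and B deteriorates on A's, that indicates reference bias.

The comparison for your paper is A mapped to A against B mapped to B. Do any outlier removal on those counts, and show results with and without it.

The effect has little independent validation, so include the swap as your own evidence. Should the gap close, avoid claiming that the groups are truly equal. Leftover calls can still come from contamination or nuclear mitochondrial copies.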